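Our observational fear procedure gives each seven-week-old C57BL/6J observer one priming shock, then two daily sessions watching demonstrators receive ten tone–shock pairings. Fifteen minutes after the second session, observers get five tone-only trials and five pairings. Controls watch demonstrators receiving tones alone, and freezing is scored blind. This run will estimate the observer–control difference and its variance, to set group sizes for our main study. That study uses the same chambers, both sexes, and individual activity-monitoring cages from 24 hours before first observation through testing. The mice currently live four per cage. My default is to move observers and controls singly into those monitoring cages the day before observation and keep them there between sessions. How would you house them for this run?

I need this run to predict the effect and spread in the main study, so I should ask what each housing choice would do to those two numbers.

My first worry is isolation, since it could alter attention to the demonstrator or raise baseline freezing in seven-week-old mice. Counting from the move, though, they are alone for only about two days by testing, well short of the weeks usually used to produce isolation stress. Acute effects remain possible, and 24 hours may not settle them in a new cage. But the main-study mice will face the same move on the same schedule. If it shrinks the difference or widens the spread, I want that in my estimate.

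Would keeping them in fours give cleaner numbers? Observers would spend the night between sessions with cagemates, who could buffer their fear or pick it up. Mixed cages could blur the contrast, while separate observer and control cages would tie treatment to cage. Twelve mice per group would then occupy only three cages each. I would be estimating variance under conditions the main study will never have.

Moving them earlier would allow more habituation, but a week would more than triple the isolation and again break the match. Running both housing conditions would halve my group sizes. With twelve per group, the pooled standard deviation already has a standard error of about 15%, which means roughly 30% in required sample size, so I cannot spare animals for that comparison.

Could the move plus priming push freezing to ceiling? The five tone-only trials come before the pairings, so those shocks cannot saturate that measure. Any ceiling caused by housing would threaten the main study equally, and this run should reveal it.

I would keep the default, moving observers and controls singly into the monitoring cages 24 hours before first observation and keeping them there through testing.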